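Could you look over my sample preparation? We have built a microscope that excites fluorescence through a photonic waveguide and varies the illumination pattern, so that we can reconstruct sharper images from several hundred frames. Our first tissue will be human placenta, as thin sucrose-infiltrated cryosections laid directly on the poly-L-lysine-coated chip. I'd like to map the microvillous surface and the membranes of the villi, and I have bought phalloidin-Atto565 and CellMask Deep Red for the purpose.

Plan on two chips carrying consecutive sections, one per stain. Your acquisition differs from ordinary chip TIRF, but the sample still sits on a waveguide. There, using these reagents together leaves bright deposits of actin label, which would enter your reconstruction along with real structures. Changing to Atto647N will not help.

1. Wash out the sucrose-methylcellulose in PBS at 37 °C, three times for 10 minutes.
2. Keeping all liquids separate, apply phalloidin at about 1:100 to one chip and CellMask at 1:2,000 to the other, for 15 minutes in room-temperature PBS.
3. Wash twice for 5 minutes, counterstain both with 1:500 Sytox Green for 10 minutes, wash twice and mount.
4. CellMask also sticks to the waveguide, so bleach with guided light until the off-tissue signal plateaus. Start the membrane stack then, as the tissue signal generally holds for over five minutes.
5. Match villi by their nuclei, comparing architecture only.

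The deposits are thinly documented and their mechanism is unknown. To check on your instrument, compare raw frames of phalloidin-only and doubly stained sections at identical settings.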